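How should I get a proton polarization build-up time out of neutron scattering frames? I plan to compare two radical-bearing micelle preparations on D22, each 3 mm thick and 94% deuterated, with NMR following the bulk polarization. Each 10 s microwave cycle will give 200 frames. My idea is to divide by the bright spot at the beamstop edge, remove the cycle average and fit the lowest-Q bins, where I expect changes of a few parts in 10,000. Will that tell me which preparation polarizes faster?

Those fits could partly time the detector. At this framing, D22's crossed-wire detector can make leaked beam oscillate by almost one part in a thousand. The oscillation is locked to the frames, so it survives both summing and removal of the average. Dividing by the spot passes it to all your data. Even without that division, a time-dependent background can rival your signal at low Q, likely because the modulation spreads along the wires.

Deal with it before fitting any times.

1. Minimize leakage past the beamstop. Compare any remaining spot's modulation with ΔT/T ≈ 0.1ΔP, the transmission change expected for your samples, taking ΔP from NMR. Spots can vary tens of times more, so never normalize by one unchecked.
2. Record a blank with identical microwave cycling, trigger, frames, geometry and beamstop, and comparable statistics. Diluted micelles will work but remove some signal. Matched solvent should avoid that loss, but confirm that it reproduces the spot modulation.
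3. Bring samples and blank to a common scale. For each, form Z(Q,k) = I(Q,k) − ⟨I(Q)⟩, where k is the frame and the brackets mean the cycle average.
4. Calculate C = (2/M)ΣZ cos(2πk/M) and S = (2/M)ΣZ sin(2πk/M), with M = 200.
5. Locate the artefact by mapping atan2(S,C) across bright pixels, looking for regular phase steps between rows. Compare radial averages from strips crossing and avoiding the spots.
6. Subtract the blank's C and S from each sample's at every Q. This assumes the detector stays stable.

Then fit your kinetic model, reduced to C and S in the same way.

Blank subtraction is workable, but has not been shown to beat fitting signal plus a background varying in Q and time, with ΔP constrained by NMR. Expect similar amplitudes but somewhat different time constants. Differences in Fourier smoothing and assumed ΔP could explain that gap, so hold both fixed when cross-checking.

Rank your two preparations using blank-corrected data processed identically.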